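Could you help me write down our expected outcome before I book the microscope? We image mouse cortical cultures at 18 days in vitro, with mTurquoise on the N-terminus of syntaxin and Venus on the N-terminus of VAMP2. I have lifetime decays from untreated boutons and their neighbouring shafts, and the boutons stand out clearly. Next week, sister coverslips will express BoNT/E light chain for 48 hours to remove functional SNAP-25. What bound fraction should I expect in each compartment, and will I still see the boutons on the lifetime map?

N-terminal tags report two pools of associated SNAREs, and cleaving SNAP-25 removes only one. Post-fusion cis complexes, spread evenly along the axon, clear once exocytosis stops. The bouton-specific signal stays, probably because the active zone pairs syntaxin with VAMP2 without SNAP-25. Predicting zero everywhere would therefore miss your boutons by some 15 points.

1. Fit two exponentials, near 0.5 and 3.5 ns. Unless your software models incomplete decay, multiply each amplitude by 1 − exp(−T/τ), with T the pulse interval and τ that component's lifetime. The fast share of the total, A1, is the bound fraction.
2. For each untreated bouton, subtract the A1 of adjacent shaft free of docked vesicles.
3. Predict that difference plus several points for silenced boutons, typically around 15% in all, and near-background shafts. You should still see hotspots.
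4. Keep Venus near endogenous levels in both groups, calibrated by immunostaining, because A1 rises with acceptor.

Confirm cleavage by SNAP-25 staining and loss of the shaft signal. The forecast is rough, so remeasure it in your cultures.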